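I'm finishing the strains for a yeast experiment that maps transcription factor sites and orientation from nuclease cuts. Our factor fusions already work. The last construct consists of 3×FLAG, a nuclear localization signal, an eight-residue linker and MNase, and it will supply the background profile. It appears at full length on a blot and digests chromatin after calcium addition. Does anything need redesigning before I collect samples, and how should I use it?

Collect this strain as built, alongside your factor fusions, with the same permeabilization and the same 30-second calcium treatment. Matched handling matters most for a useful background.

Linker length becomes a concern when a DNA-bound factor anchors MNase and the enzyme has to stretch from that factor's terminus to the DNA. Eight residues can then be too few, which is the likely reason some short fusions fail. Your last construct has no factor to anchor it. It moves freely through the nucleus and meets accessible DNA by diffusion, so there is no gap for its linker to span and no reason to lengthen it.

Check that its expression is broadly comparable to that of the fusions. For every library, multiply fragment-end counts by genome size divided by mapped fragments. Subtract the background track from each factor track, confirm enrichment at known sites, and average across 100 bp windows at strong motifs aligned by strand. You can then compare the flanks as planned.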